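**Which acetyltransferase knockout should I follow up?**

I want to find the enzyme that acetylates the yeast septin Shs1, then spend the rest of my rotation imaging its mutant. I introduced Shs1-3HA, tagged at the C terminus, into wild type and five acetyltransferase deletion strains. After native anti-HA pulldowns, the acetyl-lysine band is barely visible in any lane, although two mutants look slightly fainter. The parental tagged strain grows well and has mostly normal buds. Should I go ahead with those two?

**Best answer**

Don't choose yet, because your wild-type control may already have lost most of its acetylation. C-terminal GFP greatly reduces detectable Shs1 acetylation, and even 3HA, at 3 kDa, appears to do so. Normal buds don't exclude this. You could be ranking noise.

Rebuild the panel with **untagged Shs1, and pull it down through Cdc11-GFP**. Start with wild type to see whether you get a clear band. Wash in 300 mM sodium acetate with 0.5% NP-40, and use 7.5% gels to separate Shs1 from Cdc3. Silver-stain part of each eluate and blot the rest, ideally with two independent acetyl-lysine antibodies. Include an shs1Δ strain, in which the band should vanish.

Rank the knockouts by acetyl signal divided by Shs1 recovered, and follow up reproducible decreases, remembering that they could be indirect.

The tag effect rests on unquantified blots, and poor recovery might explain some of the loss with HA. Run your old wild-type preparation beside the new one at equal Shs1 loading to check this yourself.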